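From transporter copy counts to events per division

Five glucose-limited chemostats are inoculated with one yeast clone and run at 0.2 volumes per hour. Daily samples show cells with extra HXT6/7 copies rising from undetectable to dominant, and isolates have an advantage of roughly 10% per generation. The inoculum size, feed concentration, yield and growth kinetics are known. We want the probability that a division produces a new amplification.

Begin with what generates the samples. Cells of genotype i, at density xᵢ, divide at gᵢ = rᵢS/(S + k), where rᵢ is maximum growth rate, S is glucose concentration and k is the half-saturation constant. With dilution rate D, feed concentration S₀ and yield Y, mass balance gives

dxᵢ/dt = xᵢ(gᵢ − D),

dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y.

While the ancestor dominates at steady state, its growth equals D, so the log ratio of variant to ancestor climbs at D(r_variant/r_ancestor − 1). Multiplying by the generation time, ln(2)/D, gives

s = ln(2) × (r_variant/r_ancestor − 1).

Steepness therefore determines s, leaving the formation rate to be read largely from timing. Wright–Fisher lacks start-up, overlapping generations and nutrient feedback, and its timing errors pass into that rate. Near s = 0.1, it fits well yet overshoots about three- to fivefold, even at matched effective size.

Consequently, simulate the equations from inoculation, with Poisson divisions, washouts and mutations, including competing beneficial mutants. Train a neural posterior estimator on 10,000–100,000 runs from log-uniform priors, then evaluate each vessel. Support for the overshoot's size is limited, so verify it by giving Wright–Fisher simulated curves whose rates you know.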